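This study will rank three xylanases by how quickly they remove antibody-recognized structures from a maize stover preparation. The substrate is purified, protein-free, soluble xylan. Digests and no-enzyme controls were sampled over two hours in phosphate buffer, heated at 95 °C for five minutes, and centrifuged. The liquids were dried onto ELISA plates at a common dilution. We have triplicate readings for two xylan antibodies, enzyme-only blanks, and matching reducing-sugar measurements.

These readings arise because long xylan chains stick to the plate while short digestion products wash away. Heating can distort such data when the liquid comes from un-pretreated biomass, whose soluble arabinogalactan and rhamnogalacturonan-I probably precipitate with attached proteins. Our substrate is purified xylan with no protein attached, so that concern does not apply, and we will use the heat-stopped samples as usual. We will subtract blanks, divide each reading by its no-enzyme control, and rank the enzymes by rate of decline, confirming hydrolysis from the rise in reducing sugars.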